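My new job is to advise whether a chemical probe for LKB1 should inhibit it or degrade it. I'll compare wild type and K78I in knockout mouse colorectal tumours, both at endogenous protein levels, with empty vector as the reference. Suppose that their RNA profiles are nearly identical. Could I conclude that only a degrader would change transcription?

Overexpression is the usual objection, but these levels are endogenous. What bothers me is treating a lightly altered protein as inert, when downstream amplification can turn slight function into a large response. An "uncoupled" β2 adrenergic receptor still produces substantial calcium signals when overexpressed, probably because very little working receptor is needed.

Likewise, a trickle of phosphorylation could maintain my RNA profile, and I'd reject inhibitors for a process that needs catalysis.

So I couldn't conclude that. K78I reportedly retains roughly 10% activity, restoring transcription and anti-PD-1 sensitivity even though tumours grow like knockouts. Its rescue probably means that a little activity suffices, so an inhibitor might need to block well over 90%. I'll add inactive D194A at the same level and verify it by phospho-SIK. I expect a knockout-like profile, and only genes that it rescues would argue for a degrader.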